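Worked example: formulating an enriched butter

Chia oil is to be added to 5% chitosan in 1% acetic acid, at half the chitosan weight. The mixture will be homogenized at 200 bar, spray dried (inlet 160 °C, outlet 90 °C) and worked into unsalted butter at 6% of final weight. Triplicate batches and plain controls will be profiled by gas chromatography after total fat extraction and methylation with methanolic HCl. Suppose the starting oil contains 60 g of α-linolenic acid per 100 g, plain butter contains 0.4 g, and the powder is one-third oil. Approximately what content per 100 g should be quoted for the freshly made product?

Spray drying traps oil droplets in a chitosan matrix, and total fat extraction followed by methylation counts fatty acids from both the powder and the butter. Although α-linolenic acid oxidizes readily, the 160 °C inlet should destroy little of it, because evaporation cools the droplets, drying takes seconds and the particles stay near or below the outlet temperature. A simple mass balance therefore applies.

Each 100 g of product contains 6 g of powder, carrying 2 g of oil and thus 1.2 g of α-linolenic acid. The remaining 94 g of butter adds 0.38 g. Quote about 1.6 g per 100 g, roughly four times the content of plain butter.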